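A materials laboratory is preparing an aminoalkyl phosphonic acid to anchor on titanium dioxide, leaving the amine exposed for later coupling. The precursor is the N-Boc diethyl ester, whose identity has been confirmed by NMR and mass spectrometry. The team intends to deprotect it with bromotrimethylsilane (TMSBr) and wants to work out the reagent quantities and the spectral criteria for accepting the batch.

Begin with the mass balance. Cleaving n mmol of diester produces 2n mmol of ethyl bromide, while Boc removal exposes n mmol of amine. Their reaction rate depends on the concentrations of ethyl bromide and unprotonated amine. Anhydrous silyl chemistry need not supply enough acid to eliminate the latter, so N-ethylation can proceed at room temperature without added base. Later evaporation cannot reverse it.

It follows that ethyl bromide must be consumed as it forms. Include 3-mercaptopropyl silica together with triethylamine, which presumably promotes capture as a filterable thioether. The thiol must exceed 2n, so choose 3n to 4n mmol. At a loading of L mmol/g, this requires 3n/L to 4n/L grams. Combine it with the substrate and 3n to 4n mmol of triethylamine in dry acetonitrile under nitrogen. Add about 8n mmol of TMSBr at 0 °C and let deprotection finish at room temperature. Filter, concentrate, hydrolyze with aqueous methanol and desalt.

One phosphorus peak cannot exclude ethylation, so also require the absence of product 28 mass units heavier. Precedent covers only piperidine phosphonic acids, so test this linker on a small scale.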